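The malaria method I've been reading is meant to identify the surface protein that binds infected red cells to uninfected ones. Keeping only variants absent from non-binding parasites sounds rigorous, but can reject the true adhesin, which those parasites transcribe weakly. The surviving candidate may be a bystander, possibly displayed alongside it.

My other reading concerns locating drug pockets with a light-triggered probe. Sites usually count only when surplus drug keeps the probe out. A real pocket for a weak, oily drug can fail that test, perhaps because the probe holds on more tightly. Both filters can leave a convincing list that lacks the important entry.

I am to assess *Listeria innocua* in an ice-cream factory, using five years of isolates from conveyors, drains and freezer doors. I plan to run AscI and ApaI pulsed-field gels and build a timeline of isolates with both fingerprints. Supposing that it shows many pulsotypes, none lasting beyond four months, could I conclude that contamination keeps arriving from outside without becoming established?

My timeline also has an admission test, and survivors can't tell me about a class that never passes. The ApaI fingerprint is my equivalent of exclusivity or probe displacement, though the resemblance is only in the logic. Some *L. innocua* clones lack a usable one while typing clearly with AscI, and they can dominate a plant for years. Removing one would leave just such a varied, short-lived population, and I might blame incoming ingredients while a drain stayed colonised.

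So I couldn't draw that conclusion yet. I'll put every acceptable AscI pattern on the timeline. Failed ApaI digests get one more attempt from fresh plugs, beside a proven ApaI cutter. With that control working and AscI cutting the same plug, I'll record repeated failure as part of the pulsotype. Then I'll compare my persistence list with one from AscI alone, and account for every type that disappears.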